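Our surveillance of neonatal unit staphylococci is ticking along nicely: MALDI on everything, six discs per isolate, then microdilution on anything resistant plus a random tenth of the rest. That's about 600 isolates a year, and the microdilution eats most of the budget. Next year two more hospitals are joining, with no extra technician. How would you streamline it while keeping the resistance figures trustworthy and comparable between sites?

I'd keep MALDI and the six discs on every included isolate, base the resistance figures on those, and stop confirming every resistant result. Neonatal coagulase-negative staphylococci are so often resistant that this is probably where your money goes.

First, use your existing paired results to check disc errors by species and drug, weighting for the one-in-ten sampling of susceptible isolates. Drop confirmation where agreement is good, then work as follows:

- Count the first isolate per baby per species per admission, with the same rule for later changes in resistance, and report screening and clinical isolates separately.
- Reserve microdilution for unusual phenotypes, borderline results and species with poor or sparse agreement data.
- Keep a random audit of both susceptible and resistant isolates, perhaps 100 to 150 a year, stratified by site and species.
- Retain vancomycin MICs for invasive isolates and S. capitis, since discs cannot detect reduced susceptibility.
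- Share one protocol, breakpoint version and QC scheme, and circulate ten blinded isolates twice a year.

If the new sites can do their own discs, have them submit zone diameters and batch the MICs centrally. Otherwise, take all invasive isolates and a fixed random fraction of the rest. Freeze everything, report by site with confidence intervals, and recalculate last year under the new rules so that the change doesn't masquerade as a trend.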